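When does a normal result show that nothing is broken? Consider a yeast mutant with defective transport into peroxisomes. Its cargo still arrives, because the protein that escorts it is present in great excess. Only when that escort is reduced does the mutant fall behind wild type.

Consider also a weakened Borrelia strain in immunodeficient mice. At a generous dose it reaches the same burden as its parent, probably because the host supports only so many bacteria. At a lower dose it lags badly. Both normal results come from tests with room to spare.

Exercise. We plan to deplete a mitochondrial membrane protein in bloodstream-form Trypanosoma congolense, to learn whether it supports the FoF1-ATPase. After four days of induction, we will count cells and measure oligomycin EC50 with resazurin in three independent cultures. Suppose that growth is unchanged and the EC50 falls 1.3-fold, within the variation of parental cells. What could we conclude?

Solution. The conclusion would depend on the absence of change in an outcome far downstream of the enzyme. If that outcome is fully supported by a small part of the usual activity, damaged and healthy systems score alike.

Growth corresponds to cargo arrival or bacterial burden, and surplus ATPase would correspond to the excess escort. Bloodstream T. brucei has such a surplus, and even its strong subunit knockdowns become only about twice as sensitive to oligomycin. We should suspect the same here. We could report no detected defect, but could not call the protein dispensable for the enzyme.

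The more revealing challenge in T. brucei is carboxyatractyloside, which inhibits the carrier supplying ATP. It can shift EC50 tenfold or more, although the evidence is narrow and the mechanism uncertain. Pilot both drugs on a known subunit knockdown in T. congolense, covering four orders of magnitude and reaching millimolar carboxyatractyloside. If that control separates clearly, retest the candidate, confirming any hit with blue native and carrier immunoblots.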